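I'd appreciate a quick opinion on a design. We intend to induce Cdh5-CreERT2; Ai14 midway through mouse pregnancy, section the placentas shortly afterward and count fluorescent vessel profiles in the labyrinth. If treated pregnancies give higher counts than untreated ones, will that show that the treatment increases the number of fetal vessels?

Counting each tdTomato-lined profile as a fetal vessel is the usual approach, but it also picks up maternal blood spaces. Their bordering trophoblast, comprising sinusoidal giant cells and syncytial layer I, is labeled at E12.5 following an E10.5 pulse. A higher count could therefore come from either circulation. Add MCT1 and Endomucin stains, and run induced Cre-negative tissue in parallel. Reporter signal that requires Cre and lies in MCT1-positive, Endomucin-negative cells confirms trophoblast labeling in your material. Base the treatment comparison on Endomucin-positive profiles.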